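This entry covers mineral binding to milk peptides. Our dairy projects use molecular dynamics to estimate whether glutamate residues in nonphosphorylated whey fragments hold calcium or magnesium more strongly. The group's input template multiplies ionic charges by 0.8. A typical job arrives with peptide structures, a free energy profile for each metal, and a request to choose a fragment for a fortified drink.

1. Run each metal with acetate before ranking fragments. The template can underbind calcium, falsely favoring magnesium by roughly 3 kJ/mol.

2. Begin at 0.85 for calcium and 0.80 for magnesium, since oxygen-bound calcium retains more charge. Scale the partner equally and keep the box neutral.

3. Bias both ion–carboxyl carbon distance and water coordination in well-tempered metadynamics, because dehydration is slow.

4. Make results comparable with experiment using ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Pb/Pu is the reweighted bound-to-unbound ratio, Vu is the accessible unbound volume, and each γ is an activity coefficient.

5. Adjust each factor if its result misses the experimental range, roughly −7 to −3 kJ/mol for either metal. Vary the 0.4 nm binding cutoff, since experiments may count solvent-shared pairs.

6. Rerun the fragments, crediting only selectivity clearly beyond acetate's. Do not subtract a fixed error per glutamate, because the bias may not add up.

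7. Confirm your choice by titration, since 0.85 rests on limited acetate evidence.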